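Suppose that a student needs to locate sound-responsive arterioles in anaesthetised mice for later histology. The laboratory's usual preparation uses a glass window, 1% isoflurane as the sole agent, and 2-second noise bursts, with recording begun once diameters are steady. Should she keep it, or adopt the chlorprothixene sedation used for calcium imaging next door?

A drug that acts on the tissue being measured invites concern, since it may leave that tissue unable to respond. Isoflurane relaxes vessels, and responsive arterioles could be missed if they were already wide open.

That problem, however, is reported above roughly 1.5%. At her 1%, resting dilation is minimal, and evoked dilation comes later but is preserved or enhanced. It is the apparently gentler chlorprothixene that can nearly abolish dilation while wide-field calcium looks normal. Results vary among laboratories, so anyone adopting it would need to check the vessels.

She should keep 1% isoflurane alone, and identify responsive arterioles in the ordinary way, by comparing sound trials with silent ones.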